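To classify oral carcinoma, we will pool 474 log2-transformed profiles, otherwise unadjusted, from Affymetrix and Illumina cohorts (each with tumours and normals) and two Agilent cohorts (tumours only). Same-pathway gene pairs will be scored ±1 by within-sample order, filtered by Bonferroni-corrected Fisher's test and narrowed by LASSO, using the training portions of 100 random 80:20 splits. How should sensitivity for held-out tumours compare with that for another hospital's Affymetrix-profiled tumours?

A pair score records only which of two genes reads higher within one sample. Log transformation, overall brightness and any other distortion that preserves order leave it unchanged, so much of the variation between batches drops out without normalisation. Probe-specific differences remain and can reverse some pairs between platforms.

Could the classifier therefore learn platform instead of disease? Because the Agilent cohorts contain only tumours, an ordering peculiar to Agilent could pass Fisher's test and help classify those samples. However, it would do nothing to separate tumours from normals within the Affymetrix or Illumina cohorts. To fit those, LASSO must retain pairs that reverse between tumour and normal on the same platform, and these are the pairs that will classify a new Affymetrix tumour. An Agilent marker would be essentially constant across old and new Affymetrix samples alike. A large loss would require the new hospital's processing to reverse many informative pairs at once, which is unlikely with comparable tissue and arrays.

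We therefore expect sensitivity for the other hospital's tumours to be close to the held-out figure, perhaps somewhat lower, as is usual with new patients and specimen handling. Filtering and selection use only training data, so they do not inflate the held-out estimate. We will report sensitivity across the 100 splits, overall and by platform, and use the held-out Affymetrix tumours as the closest forecast of external performance.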